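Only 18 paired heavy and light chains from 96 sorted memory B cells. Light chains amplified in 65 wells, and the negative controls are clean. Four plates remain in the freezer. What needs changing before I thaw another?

The heavy-chain PCR is the thing to fix. Light chains in 65 wells show that sorting and reverse transcription mostly worked, and you could reasonably expect 40 to 50 pairs.

My first suspect is primer coverage, because somatic mutations in memory cells disrupt V-region priming. Use a leader primer set covering all VH families for your species. Also check that the reverse primers match the isotypes sorted. Unless you gated on IgG, many cells will be IgM or IgA, and gamma-only primers could explain the whole loss. Next comes marginal amplification, for which I'd try 3 to 4 microliters of cDNA, up to 50 cycles per round, and annealing a few degrees lower.

Test on leftover cDNA from about 12 light-positive, heavy-negative wells, with four successful wells and negatives as controls. Compare your current conditions with new forward primers, added mu and alpha reverse primers, and adjusted cycling, changing one thing at a time. If you primed reverse transcription with a gamma-specific primer, the other isotypes will need fresh cDNA.

If nothing rescues them, try template-switching 5' RACE, which avoids V primers, on a newly sorted practice plate in the same lysis buffer. Then thaw just one of the four to confirm the improvement. Keep the first plate's light-chain products, since every rescued heavy chain gives you another pair.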